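Anyone mapping radioactivity in a resin section would assume that a hotspot marks a radioactive particle. In a high-voltage gas detector, though, dust and air pockets make hotspots too, probably by building up charge and releasing it. Timing separates them: long-lived sources stay steady, dust fades, and pockets rise to a plateau.

Microbiologists similarly take dark clumps in a culture for biofilm. But when viruses burst the bacteria, even mutants that cannot make biofilm matrix can clump, which hides their defect. A matrix stain tests what the clumps really are. In both fields, a count grows because several processes draw the same picture.

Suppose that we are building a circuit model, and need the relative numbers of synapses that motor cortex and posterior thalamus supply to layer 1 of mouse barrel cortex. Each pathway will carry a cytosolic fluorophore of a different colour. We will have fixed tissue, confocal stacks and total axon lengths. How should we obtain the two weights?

The obvious things to count are swellings, which are just shapes with untested contents. They correspond to the hotspots and clumps, and their mimics are hollow thickenings and bulges containing only mitochondria. The pathway with more mimics would get too much weight. Axons also add an opposite error, because synapses between swellings are missed.

We cannot assume that one correction serves both inputs. Roughly a third of corticocortical varicosities may lack synapses, whereas posterior thalamic swellings defined by electron microscopy seem nearly all synaptic. Results are sparse and vary between labs, and nobody knows whether pathway or method is responsible, so check each input yourselves.

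Follow confocal imaging with volume electron microscopy of the same tissue, at least 40–50 µm on each side. For each pathway, find the synaptic fraction of swellings, p, and search the shafts to find the fraction of sites detected, s. Weight each input by its swelling count times p/s, divided by a separate estimate of the fraction of its axons that are labelled, carrying the uncertainty in all three fractions into the model.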